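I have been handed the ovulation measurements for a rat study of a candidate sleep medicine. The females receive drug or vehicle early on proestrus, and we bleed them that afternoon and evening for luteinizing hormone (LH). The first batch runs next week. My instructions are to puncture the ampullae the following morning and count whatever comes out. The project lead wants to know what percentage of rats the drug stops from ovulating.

What would a zero mean? Oocytes only pass through the ampulla. If dosing brought ovulation forward, I could find flat evening LH and an empty ampulla in a rat whose oocytes were already further along. I would credit the drug with a block that never happened.

Downstream oocytes turn up in some stressed mice, although that evidence is thin and I cannot assume any frequency for rats. I will have to look.

I will remove both oviducts intact, with the ovary and a little uterus, at an hour when our vehicle rats have cumulus masses in swollen ampullae. Whenever an ampulla is flat or empty, I will tease open the entire tube in buffered saline under the dissecting microscope. My score sheet needs columns for oocyte number, position and tissue damage, with LH scored separately.

Ampullary oocytes will mean roughly normal timing, while lower ones will suggest early ovulation, which I could confirm by collecting another batch sooner. Only two fully searched, empty oviducts will earn the label "no ovulation detected by collection." Even those rats might have ovulated later.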